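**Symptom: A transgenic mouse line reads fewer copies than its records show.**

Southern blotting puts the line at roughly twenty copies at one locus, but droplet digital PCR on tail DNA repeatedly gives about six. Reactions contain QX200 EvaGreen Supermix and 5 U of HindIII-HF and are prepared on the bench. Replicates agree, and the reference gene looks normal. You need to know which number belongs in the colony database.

**Likely cause:** The array may be reaching the droplets in long pieces, each counted once however many copies it carries. HindIII-HF can leave genomic DNA largely intact in this supermix at room temperature. Further replicates would simply repeat the bias.

**Test:** Verify that HindIII cuts between copies and outside both amplicons. Put about 140 ng of tail DNA and 5.5 U of enzyme into 22 µL of 1× supermix, in duplicate. Leave one tube out for 15 minutes while the other sits at 37 °C. Load a gel with both, plus uncut DNA and DNA digested in the enzyme's supplied buffer. A persistent high band indicates failure, whereas cut DNA smears like the digested control.

**Remedy:** If only the warm tube smears, add 15 minutes at 37 °C before droplet generation. If neither does, predigest or choose another enzyme. Record a number only once it agrees with a separately digested aliquot and warmed blanks show no extra positives.

**Limits:** Support for this behavior comes from a single laboratory and formulation. The size of the undercount is unknown, so remeasure instead of applying a correction factor.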